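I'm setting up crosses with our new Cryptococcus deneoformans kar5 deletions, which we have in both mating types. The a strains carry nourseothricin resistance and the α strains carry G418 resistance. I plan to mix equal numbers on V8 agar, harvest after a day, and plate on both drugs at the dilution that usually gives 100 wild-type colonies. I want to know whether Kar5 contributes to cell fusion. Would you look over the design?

Add a direct measurement of fusion. Your plates count only products that go on to grow, and in this species nuclei often merge soon after the cells do. Without KAR5, expect roughly 25 to 35 colonies instead of 100, even with normal cell fusion. A dikaryon has both resistance genes yet may never make a colony, and selecting at room temperature does not remove the problem.

1. Confirm karyogamy timing in your background. Tag the parental nuclei with different colors and inspect early products. Accept only a nucleus with both colors as fused, because unisexual growth also yields monokaryons.

2. If karyogamy is early, add plates with three to four times your usual inoculum, then refine this with a pilot dilution series.

3. Cross wild type with wild type, mutant with wild type, and mutant with mutant on the same day. One mutant parent can lower counts about as much as two.

4. Plate without drugs as well. Each cross's frequency is double-resistant colonies divided by total colonies, corrected for dilution. Calculate R = mutant frequency / wild-type frequency.

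5. Make the measurement that answers your question. With one parent fluorescent, examine about 100 pairs connected by conjugation tubes at 24 hours, and record the fraction with signal in both cells. Calculate F = mutant fraction / wild-type fraction. A cross with both parents lacking PRM1 is a useful fusion-defective control.

6. Claim a cell fusion defect only if F is low. Normal F with low R points to a later loss, and R/F estimates relative outgrowth if pairing is equally frequent. Check that mutant products accumulate unfused nuclei.

Arrest or death remains an inference until you track individual products, and Kar5 could have additional roles. The expected counts rest on few strain backgrounds, so let your pilot overrule them.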